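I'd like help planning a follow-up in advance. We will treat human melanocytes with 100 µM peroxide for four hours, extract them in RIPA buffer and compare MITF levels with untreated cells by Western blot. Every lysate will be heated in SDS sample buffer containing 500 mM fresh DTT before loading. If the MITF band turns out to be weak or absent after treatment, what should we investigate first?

Start with extraction, expression and degradation. Peroxide does make MITF blots misleading when the band vanishes without reductant and returns with it. In that situation, you would reduce the lane after separation to learn where the protein had run. Your samples will already be strongly reduced, so both reversibly hidden monomer and extracted disulfide complexes should show up in the usual band. A diagonal gel is unnecessary.

1. Confirm loading and transfer with a total-protein stain, and keep untreated lysate on the same membrane.
2. Blot the solubilized RIPA pellet, along with a parallel dish lysed directly in hot, reducing SDS buffer. Recovery of MITF there points to incomplete extraction.
3. Measure MITF messenger RNA by RT-qPCR to see whether expression falls.
4. Add a proteasome inhibitor such as MG132 during treatment, with an inhibitor-only control. If it preserves the band, compare turnover using a cycloheximide chase.

Save the pellets from your first harvest and test those first, then move on to RNA and turnover if MITF is missing there too.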